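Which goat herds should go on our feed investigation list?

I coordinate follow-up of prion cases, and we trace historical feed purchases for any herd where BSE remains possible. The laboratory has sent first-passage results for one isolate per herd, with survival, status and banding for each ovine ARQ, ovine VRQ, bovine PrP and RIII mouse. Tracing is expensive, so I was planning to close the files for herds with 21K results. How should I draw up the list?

Best answer: A mouse's PrPSc pattern depends on the host as well as the agent, and genuine goat BSE can produce 21K in some recipients. Your plan could therefore close the very file you most need. Tracing every 19K result would also waste effort, because classical scrapie commonly gives 19K in bovine PrP mice. Classify the isolates properly before listing herds.

First, ask whether each isolate's groups received portions of a single homogenate, with BSE and scrapie references in every line. An all-19K BSE result from another ARQ line is no substitute, even with an identical PrP sequence.

Second, obtain counts of 19K, 21K and mixed patterns covering every positive brain. Any 19K keeps the question open for now. Occasional 21K does not demonstrate scrapie or contamination.

Third, work out transmission efficiency per line. Leave out negative animals lost before day 100, and multiply the share that tested positive by the score below.

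| Mean survival of positives, days | Score |
|---|---|
| Under 200 | 1.00 |
| 200–299 | 0.83 |
| 300–399 | 0.67 |
| 400–499 | 0.50 |
| 500–599 | 0.33 |
| 600 or more | 0.17 |

Fourth, and most importantly, mark as BSE-like every isolate that is less efficient in VRQ mice than in both ARQ and bovine PrP mice.

Fifth, cross-check the blots. In bovine PrP mice, BSE should be largely diglycosylated and scrapie's 19K far less glycosylated. In RIII mice, 19K supports BSE and 21K supports scrapie.

Finally, put herds with a BSE-like profile and matching blots at the top of your list. Keep those with contradictory findings or poor transmission in all lines on it as inconclusive. Remove a herd only when profile and blots both point to scrapie.

The evidence base is narrow and blotting varies between laboratories, so ask whether this laboratory's references separated as expected. Note in your report that low titre can alter profiles and that performance with combined BSE and scrapie infection is unknown.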